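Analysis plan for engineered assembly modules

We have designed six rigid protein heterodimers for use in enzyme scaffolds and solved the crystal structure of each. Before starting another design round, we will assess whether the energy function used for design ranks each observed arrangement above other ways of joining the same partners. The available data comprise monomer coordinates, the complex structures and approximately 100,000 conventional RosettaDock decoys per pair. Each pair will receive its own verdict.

Competing arrangements will come from replica exchange. The existing decoys cannot support a pass, because short random-start searches may never enter a false funnel deeper than the observed one. Further refinement of their best clusters, or agreement between subsets, would say nothing about unvisited basins.

Sampling will use low-resolution, rigid-body replica-exchange Monte Carlo in RosettaScripts, with unbiased moves. Pilot scans will select three temperatures giving a mostly bound coldest level, a mostly unbound hottest level, overlapping energy distributions and roughly 25% accepted swaps. A harmonic restraint will act when the centres separate beyond R1 + R2 + 8 Å, where R is each partner's greatest centre-to-surface distance.

Each pair will receive four independent simulations from random starts, lasting five million steps, with swap attempts and snapshots every 1,000 steps. The contact reward will be capped at −10 Rosetta units in two, balancing the uncapped preference for large interfaces against the cap's loss of local detail.

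We will exclude the hottest level and snapshots with low-resolution interchain scores above +10. All others will be refined, since low-resolution rank is a poor guide. The same monomers, superimposed on the crystal complex, will undergo 1,000 refinements under that protocol to form the reference.

For both sets, we will plot complex energy minus separated-partner energy against interface RMSD. Native recovery will be the number of decoys under both the reference's median energy and its 75th-percentile RMSD. Convergence will require repeated binding and release, shared regions across simulations, and well-filled funnels instead of isolated low points.

A pair passes if sampling converges and its observed basin remains clearly lowest. It fails if any search finds a clearly deeper alternative, and is otherwise inconclusive.

Passes will be provisional, as coarse scoring can divert sampling from all-atom minima. The supporting evidence covers fixed backbones and older Rosetta energies, and the false-pass rate is unknown. We will therefore also check for missed basins by refining ZDOCK poses identically.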